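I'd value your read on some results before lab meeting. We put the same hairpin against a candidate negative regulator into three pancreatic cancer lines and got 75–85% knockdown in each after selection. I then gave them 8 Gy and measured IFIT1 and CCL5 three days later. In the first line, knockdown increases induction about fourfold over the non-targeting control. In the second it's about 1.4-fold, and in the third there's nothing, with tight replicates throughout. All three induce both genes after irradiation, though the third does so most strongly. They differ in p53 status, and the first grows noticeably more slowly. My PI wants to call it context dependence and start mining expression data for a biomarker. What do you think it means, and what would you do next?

Context dependence is possible, but I wouldn't mine yet. Three lines can't separate p53, growth rate and everything else, and one hairpin can't exclude an off-target effect, my first concern. I'd work in this order:

- Recheck knockdown in your day 3 RNA. Cytosolic DNA can sometimes restore a silenced transcript without changing it in controls, and irradiation might too. If knockdown has faded, the weak results are inconclusive, so use a knockout.
- Test two independent hairpins or CRISPRi in all three lines, then rescue in the first. Include unirradiated controls, since a lower baseline can inflate fold induction.
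- Blot for the protein before and after irradiation, because similar percentage knockdown can leave very different amounts.
- Try 2, 4 and 8 Gy at days 1, 3 and 5. The third line may be saturated, and slow growth can delay micronucleus-driven signaling.

If the pattern survives, test p53 in an isogenic pair and expand the panel before seeking biomarkers. For lab meeting, call it a promising effect in one line, awaiting validation.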